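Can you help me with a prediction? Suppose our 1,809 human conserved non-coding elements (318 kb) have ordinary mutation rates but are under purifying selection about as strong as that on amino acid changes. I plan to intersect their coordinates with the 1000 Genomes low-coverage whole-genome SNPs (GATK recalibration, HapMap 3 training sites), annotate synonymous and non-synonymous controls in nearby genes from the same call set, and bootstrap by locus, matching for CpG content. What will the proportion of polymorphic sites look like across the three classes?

Your readout counts sites where a variant has arisen, persisted in the sampled people and been detected. Selection reduces persistence, but missed calls could give the same deficit. Low coverage misses many very rare alleles, and recalibration against mostly common HapMap sites may lose a few more. However, equally constrained classes should have similar frequency spectra and lose similar fractions, so this should mainly widen their gap from synonymous sites. To mimic constraint, calling would have to miss roughly a third to a half more of the variants in your elements, which is implausible for largely unique sequence in the same whole-genome call set.

The denominator could matter more. Only about a quarter of possible coding changes are synonymous, so dividing both coding counts by total coding length would obscure the contrast. The usual counts of synonymous and non-synonymous sites take care of this, while your CpG matching handles the largest difference in mutability.

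If the elements were unconstrained, they would be about as polymorphic as synonymous sites. Under your assumption, expect them instead to sit close to non-synonymous sites, with both clearly below synonymous sites, at roughly 40–70% of the synonymous proportion. The absolute values depend on how many individuals are included, but 318 kb should supply on the order of a thousand or more SNPs, ample to see that gap. The two constrained classes need not match exactly, because similar average selection can conceal different mixtures of weakly and strongly deleterious changes.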